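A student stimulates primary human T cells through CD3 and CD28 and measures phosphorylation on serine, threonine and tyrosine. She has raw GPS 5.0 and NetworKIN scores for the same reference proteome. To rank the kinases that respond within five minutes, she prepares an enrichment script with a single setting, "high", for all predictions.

Question 1. Where is that setting most likely to mislead her?

It is riskiest for GPS tyrosine kinases. High stringency generally separates NetworKIN sets and GPS serine/threonine sets, but GPS tyrosine sets converge, so distantly related kinases can appear to respond together.

Question 2. How can discarding predictions increase overlap?

Overlap is J = |A ∩ B|/|A ∪ B|, which grows when unshared sites disappear proportionally faster than shared ones. Top scores may cluster on heavily studied sites. That remains a hypothesis, which she can probe by asking whether sites listed in more databases receive more kinases at high stringency.

Question 3. How should she set her cutoffs?

She should keep known phosphosites and treat each predictor and class separately. At low, medium and high stringency, she counts kinases having J of roughly 0.5 or more with another. For GPS, those false-positive rates are 15%, 9% and 4% for tyrosine, and 10%, 6% and 2% for serine/threonine. She takes the least overlap with adequate coverage, probably 15% for GPS tyrosine, and groups kinases that remain inseparable.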